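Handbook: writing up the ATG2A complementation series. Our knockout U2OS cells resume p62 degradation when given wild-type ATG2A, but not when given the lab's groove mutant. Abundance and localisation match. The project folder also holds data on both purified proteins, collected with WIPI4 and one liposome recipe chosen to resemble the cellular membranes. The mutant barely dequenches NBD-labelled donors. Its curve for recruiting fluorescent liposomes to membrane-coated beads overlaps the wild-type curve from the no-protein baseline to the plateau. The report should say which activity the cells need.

Failed rescue is ambiguous when a transfer mutant might also have lost the ability to hold two membranes together. Here, the overlapping bead curves show that this mutant tethers normally, so the usual interpretation applies.

1. Present the rescue data first, with the knockout alongside. Recovery with wild type ties the p62 phenotype to the missing protein.
2. Show the blots and images next. They establish that the mutant is made and reaches its destination.
3. Plot the complete bead curves. Agreement below the plateau matters most, because that is where weaker tethering would have appeared.
4. Place the dequenching traces beside them, dividing NBD fluorescence by its value after detergent. State that both assays used the same lipids and partner, since this lets readers attribute the low signal to transfer itself.
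5. Conclude: "These data support a requirement for ATG2A-mediated lipid transfer in p62 degradation." No tethering caveat or further experiment is needed, because the mutant loses transfer and rescue while keeping its hold on both membranes.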